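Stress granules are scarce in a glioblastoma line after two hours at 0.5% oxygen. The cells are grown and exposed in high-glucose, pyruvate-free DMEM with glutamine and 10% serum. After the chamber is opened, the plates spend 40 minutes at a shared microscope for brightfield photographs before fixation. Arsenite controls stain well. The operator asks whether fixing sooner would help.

Yes, fix sooner. Hypoxic granules dissolve within 15–30 minutes of reoxygenation, so 40 minutes in air is enough to erase the response.

Low counts can also arise when the medium supplies sodium pyruvate, as Neurobasal and DMEM/F12 do, because it can stop hypoxic granules from forming. These cells are already in a formulation without it. Keep the medium and correct the timing.

Set out the fixative before ending the next exposure, and fix the cells as soon as the chamber opens. Use a separate plate for brightfield photographs, and process normoxic controls alongside. Count cytoplasmic foci positive for both TIAR and G3BP2 over about ten fields, covering at least 100 cells per condition, in triplicate. Give both the percentage of positive cells and the granules per positive cell.

To confirm the diagnosis, fix companion coverslips after 15, 30 and 40 minutes in air. A count that starts high and falls would show that the delay was responsible.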